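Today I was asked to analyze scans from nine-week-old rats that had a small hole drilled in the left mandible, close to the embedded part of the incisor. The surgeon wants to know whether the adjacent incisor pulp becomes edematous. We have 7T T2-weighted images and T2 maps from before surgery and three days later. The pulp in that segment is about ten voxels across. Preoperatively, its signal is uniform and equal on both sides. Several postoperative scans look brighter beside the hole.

My first question is whether this spot would be bright without surgery. That is the difficulty with rat molars, where the horns under the cusps are routinely bright in sound teeth, so a bright horn under a lesion is no evidence of pulpitis. Here I am looking at the embedded shaft of an incisor. It contains no horn, and the preoperative scans show no focal brightness to mistake for disease. An ordinary before-and-after comparison will do.

First, I will register the two sessions on bony landmarks, since the incisor keeps erupting, and reject images with motion or surgical artifacts over the pulp.

Second, I will define a fixed length of pulp centered on the level of the hole, with a mirror region on the right. I will set these by anatomy so that I do not simply select the brightest voxels.

Third, I will leave a one-voxel margin inside the dentin wall. The pulp is wide enough to allow this, so dark dentin should not pull down my averages.

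Fourth, I will extract mean T2 from both regions at both times. For each animal, I will subtract the change on the right from the change on the left, which accounts for shifts common to both teeth.

Fifth, I will plot those differences, one per rat, and give their mean and confidence interval. A consistent rise on the operated side can be reported as evidence of edema.

Finally, I will request sections at that level if the surgeon wants to claim an inflammatory infiltrate as well, because a water signal does not identify cells.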